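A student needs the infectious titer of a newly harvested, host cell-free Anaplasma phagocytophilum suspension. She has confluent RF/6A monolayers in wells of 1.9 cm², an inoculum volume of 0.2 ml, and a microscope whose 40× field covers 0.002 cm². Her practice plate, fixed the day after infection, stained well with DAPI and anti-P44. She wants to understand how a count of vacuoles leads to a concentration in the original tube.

Most people would let the infection run for about 26 h, count vacuoles, and scale up. Following the vacuoles shows why this underestimates the titer.

A suspension of titer T, diluted D-fold, delivers 0.2T/D infectious units to a well. Each forms one vacuole, and vacuoles do not fuse. The well contains 1.9 ÷ 0.002 = 950 fields, so the mean count is n = 0.2T/(950D). Rearranging gives T = 4,750 × n × D per ml.

From about 18 h, however, vacuoles release their bacteria asynchronously. The observed count becomes n − L + S, where L is lost primary vacuoles and S is secondary ones. Expect only about a quarter of n at 26 h, although that fraction is no calibration constant. Because release needs bacterial protein synthesis, inhibiting translation after vacuoles become countable, but before they empty, keeps L and S near zero. The procedure follows from this.

1. Apply duplicate twofold dilution series immediately. Free bacteria lose about half their infectivity in an hour at 37°C while their genomes persist, so qPCR is no substitute.
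2. Centrifuge for 3 min at 1,000 × g and incubate for 1 h.
3. Rinse twice with warm buffer, then culture in antibiotic-free medium at 37°C with 5% CO₂.
4. At 16 h, bring every well to 105 µM chloramphenicol (34 µg/ml) and keep it there. This step makes the equation valid.
5. At 24 h, or as late as 26 h, fix for 10 min in ice-cold methanol.
6. Using wells with under 50 vacuoles per field, average the DAPI- and P44-positive vacuoles in four fields per dilution, and calculate T.

The equation predicts that doubling D halves n. Parallel paraformaldehyde-fixed wells should show full, perinuclear, vimentin-outlined vacuoles without the late marker APH_0032. Empty, APH_0032-positive surface vacuoles indicate L, and clustered single-bacterium vacuoles indicate S.

The timing is established for only one strain in RF/6A cells. Otherwise, locate the start of release by passing hourly supernatants onto fresh cells, and treat about two hours earlier.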